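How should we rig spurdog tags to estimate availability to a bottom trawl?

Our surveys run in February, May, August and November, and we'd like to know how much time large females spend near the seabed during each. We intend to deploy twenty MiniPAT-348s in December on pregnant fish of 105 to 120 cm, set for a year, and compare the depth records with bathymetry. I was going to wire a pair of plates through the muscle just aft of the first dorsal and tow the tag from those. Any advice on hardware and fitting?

Put the plates farther forward, one on either side below the fin, so that the front wire goes through the cartilage right where the first dorsal spine starts. That is the main change to make, and with your tag and size of fish it can hold for the whole year.

The spot you've picked is tempting because it keeps you away from the spine, but wires there can work out through the tissue. The tag then floats off with its harness and plates still on it. Plan on losing most tags mounted that way at about six to seven months, although a figure based on one season isn't a sharp deadline. From a December start, that means June or July. You would have February and May covered, with little or nothing for August and November.

For each fish, bring two plastic plates measuring 45 × 10 × 2 mm, 3 mm silicone pads to go under them, 0.8 mm stainless steel wire, and 1 mm braided nylon for the harness. Then work in this order:

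1. Before the cruise, dissect a female of about the same length and see where the cartilage lies relative to the vertebral column. Take your needle path from that, as there is no standard insertion depth to copy.
2. On deck, line up the padded plates below the first dorsal, with their front holes over the cartilage at the spine's base.
3. Push the front needle through that cartilage from one flank to the other, staying clear of the vertebral column.
4. Put the second needle through the muscle behind it, spaced to match the plate holes.
5. Draw the wire through and secure both plates.
6. Size the harness loop so that the tag just trails clear of the fin. Keeping it short is a precaution against entanglement.

Rig all twenty this way and keep your one-year release setting, so that the deployment spans all four surveys.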